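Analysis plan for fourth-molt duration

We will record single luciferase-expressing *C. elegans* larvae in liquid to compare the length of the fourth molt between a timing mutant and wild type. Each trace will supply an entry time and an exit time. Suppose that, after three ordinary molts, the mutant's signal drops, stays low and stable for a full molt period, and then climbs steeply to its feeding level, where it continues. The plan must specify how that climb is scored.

The climb will be scored as exit from the fourth molt. A steep increase is a concern when it appears in place of an expected dip. At the fourth molt of *lin-28; lin-46* double nulls in liquid, that pattern accompanies a failure to shed the pharyngeal cuticle, and a trace of that kind would warrant recovering the animal and examining its head.

In the traces described here, the fourth dip is present and complete. The climb comes only at its end and restores the feeding level. This is the ordinary result of a larva resuming its intake of luciferin, and steepness alone gives no reason to suspect a defect or bursting.

Dips will be numbered in order within each trace. Entry will be taken at the falling edge of the fourth dip and exit at its rising edge, using identical criteria for both genotypes. Duration will equal exit time minus entry time. These animals will be credited with four completed molts and included in the comparison without additional microscopy.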